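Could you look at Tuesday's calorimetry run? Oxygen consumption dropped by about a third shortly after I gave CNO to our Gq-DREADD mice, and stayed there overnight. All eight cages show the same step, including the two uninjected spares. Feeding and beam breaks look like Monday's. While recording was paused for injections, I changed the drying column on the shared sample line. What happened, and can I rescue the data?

Most likely the column change introduced a leak. Room air entering the shared sample line shrinks the oxygen difference for every cage, which explains the affected spares and normal behaviour.

1. Plot VCO2 and RER. If VCO2 also fell by a third and RER barely moved, dilution fits. Reseat the column, inspect its O-rings and fittings, and leak test the line.
2. Check sample flow against Monday's. A tightly packed column can restrict flow, worsening leaks or preventing complete flushing between cages. Repack it if flow is low.
3. If RER jumped, check the desiccant. Spent material lets water vapour through, and some types retain CO2. Replace it with your usual type, fresh.

Before touching the fittings or recalibrating, run span gas through the whole sample path at normal pressure, then directly into the analyser. The shortfall, measured relative to room air, gives you the dilution factor.

If that factor and the overnight step are stable, you can correct the gas differences and recalculate. A one-third loss means multiplying by about 1.5. Check that this returns the spares to Monday's values, and report the correction.

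Feeding and activity remain usable, as does RER if this was simple dilution. Treat corrected energy expenditure as provisional and repeat after two or three days' washout, changing the column before calibration next time.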